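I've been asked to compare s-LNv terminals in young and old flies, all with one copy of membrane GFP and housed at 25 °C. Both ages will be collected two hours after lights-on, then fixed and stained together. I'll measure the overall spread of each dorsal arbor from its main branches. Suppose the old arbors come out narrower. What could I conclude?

Daily remodelling is the obvious worry, but both ages share a collection time.

I will also be judging living anatomy from treated tissue, which misleads when the treatment removes the feature being measured. These very terminals lose their thin filopodia on fixation, probably because such fine membranes are poorly stabilised. A count of protrusions would come out too low and would call for freshly dissected, unfixed brains.

My measurement, however, is gross spread, and fixation remains suitable for that. A narrower result would support the conclusion that old flies have less widely spread arbors at this hour, while saying nothing about filopodia. Fixing also lets me sample plenty of flies in one window. I'll fix and stain as planned, measure the arbors blind, and treat each brain as one replicate.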